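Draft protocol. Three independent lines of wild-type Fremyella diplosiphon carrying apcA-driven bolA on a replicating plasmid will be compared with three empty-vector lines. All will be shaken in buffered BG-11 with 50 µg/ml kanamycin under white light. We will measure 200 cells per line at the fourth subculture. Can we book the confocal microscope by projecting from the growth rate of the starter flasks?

Comments. The timetable assumes that lines making a potentially damaging protein will keep growing under the same selection as lines that do not. Yet resistance and cargo sit on one plasmid, so pressing for more of the first probably brings more copies and an overdose of the second. The damage may take several passages to show.

Here, 50 µg/ml suits the controls but will lyse the BolA lines, leaving half the comparison missing on the booked day. Even a fivefold cut is too little, as their ceiling is about 3.5 µg/ml. Nor can starter flasks fix the date, because initial growth can exaggerate the sustainable dose roughly fourfold. Revise as follows.

1. Bring each line down to 3.5 µg/ml, with a duplicate near 2, and match the controls' dose.
2. Include plasmid-free cells. If they survive, verify the plasmid frequently instead of adding antibiotic.
3. Subculture several times, pelleting a sample each time. Reject any dose that gives a blue or pink supernatant, which indicates lysis.
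4. Confirm elevated BolA by immunoblot, then book from the growth rate of the stable cultures.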